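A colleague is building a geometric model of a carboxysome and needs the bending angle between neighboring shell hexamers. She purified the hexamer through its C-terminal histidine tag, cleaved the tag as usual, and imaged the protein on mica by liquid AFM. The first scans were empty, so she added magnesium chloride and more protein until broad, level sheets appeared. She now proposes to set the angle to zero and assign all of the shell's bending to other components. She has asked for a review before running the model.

The telling detail is that the cleaved protein appeared only after magnesium and extra loading. Those conditions stick the sheet directly to negatively charged mica, which can press it flat, so zero degrees is not yet a safe input.

She should image the uncleaved protein with its linker intact. A flexible, positively charged tag probably holds the sheet just above the surface and leaves it room to bend. She can deposit 50–100 ng in MES or phosphate at pH 6.5, without divalent cations, and rescan for up to an hour, aiming for separate islands. If the mica stays empty, she should try pH 6.0 before magnesium.

A layer somewhat taller than the hexamer's structural thickness supports tethering. Cross-sections of single patches then give the slope as arctan(rim rise / horizontal distance). That slope describes the patch and is not itself the angle between two hexamers.

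If the islands curve, the model should explore nonzero angles. The evidence for this approach comes from one protein family, and bending on mica does not establish bending in cells.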